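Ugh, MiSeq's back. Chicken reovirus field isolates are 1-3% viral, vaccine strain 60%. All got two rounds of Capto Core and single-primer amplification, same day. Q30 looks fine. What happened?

Most likely the rest is chicken RNA, largely ribosomal, and the prep needs an rRNA depletion step. A few percent viral is typical for field isolates prepared this way. Capto Core only traps molecules below about 700 kDa, so large host RNA probably passes through with the virions, and single-primer amplification copies it too. Vaccine strains are culture adapted and can mask this, probably through higher titres. With 60% from the vaccine and good Q30, the shared reagents and run look sound.

Check the analysis first, though, because it's free. If "viral" means mapped to S1133 or another vaccine reference, divergent field reads may simply be failing to align. Map to chicken, including rRNA, assemble the remainder with SPAdes, search the contigs with BLASTx or DIAMOND, and map back to your own contigs. If the viral fraction jumps, the reference was the problem and there's nothing to repeat.

If it's mostly chicken, depletion is the fix, though low titre or heavy cell debris can add to the problem. If it's mostly bacteria, mycoplasma or another virus, you have a contaminated or mixed culture. Fowl adenovirus is a good candidate in liver cells and would come through Capto Core too.

You may already have enough data. At 2x150, 500,000 pairs at 2% viral gives roughly 125x over the 23.5 kb genome, though amplification makes that uneven. If all ten segments are covered at 20x or better, carry on, and if they're close, just sequence the same libraries deeper.

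For those needing a repeat, deplete the extracted RNA before reverse transcription. Hybridise DNA probes against chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and clean up with beads. This often lifts the viral share above half, but it varies, so pool for 10% until you've checked your own isolates. Benzonase before the resin adds little once you deplete, and a third resin round is unlikely to help.

If any stay low, run a conserved reovirus RT-qPCR on retained material from before and after cleanup. Field samples starting five or more cycles later than the vaccine support low titre, while a large loss across cleanup suggests that virus left with the debris or during the resin step. Give weak isolates one or two more passages, harvest at about 80% cytopathic effect, freeze-thaw three times and clarify. For stubborn ones, precipitate single-stranded RNA with 2 M LiCl overnight at 4°C and recover the dsRNA from the supernatant.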